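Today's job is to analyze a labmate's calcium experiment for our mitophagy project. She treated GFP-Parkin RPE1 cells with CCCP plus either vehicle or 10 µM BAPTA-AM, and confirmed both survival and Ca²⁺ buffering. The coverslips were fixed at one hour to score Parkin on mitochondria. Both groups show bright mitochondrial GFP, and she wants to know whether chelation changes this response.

Taking 10 µM with only survival and buffering checks can mislead when the endpoint is mitochondrial disappearance, since that dose can stall autophagy overall. For that endpoint, I would select the dose using LC3 blots with and without bafilomycin.

Here, though, she is scoring Parkin arrival at one hour. Recruitment precedes degradation and does not need it, so stalled turnover would not explain this readout. Her design stands. I will count cells with mitochondrial Parkin blind to treatment, compare groups across replicates, and report the answer as a finding about recruitment.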